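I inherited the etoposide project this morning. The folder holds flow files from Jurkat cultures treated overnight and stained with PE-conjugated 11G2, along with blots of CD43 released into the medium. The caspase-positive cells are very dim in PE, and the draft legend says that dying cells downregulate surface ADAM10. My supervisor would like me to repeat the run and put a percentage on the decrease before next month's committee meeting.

Before calculating anything, I need to know whether dim PE means less protein. This clone binds the disintegrin domain, which is probably pulled against the membrane once phosphatidylserine appears outside. Its signal can nearly vanish on dying T cells whose ADAM10 is shedding more substrate than before. More antibody or better background subtraction would not fix that.

My priority is therefore surface biotinylation. I will sort intact cells by annexin V binding and check caspase-3 in a sample of each fraction. Equal cell numbers will get membrane-impermeant biotin on ice, followed by quenching, lysis, streptavidin capture and a denaturing blot for mature ADAM10. I need an unbiotinylated sample, and I must confirm that a cytosolic protein stays out of the pull-down.

For the repeat flow run, I want an antibody to a different extracellular site. That site might be hidden too, so the antibody has to agree with the blot and be negative on knockout cells. I will run it beside 11G2 on cold, unfixed cells with fixable viability dye and annexin V in calcium buffer, keeping one tube annexin-free to check interference. Fixation, permeabilization and active caspase-3 staining come last.

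Within the dye-negative gate, each antibody gets its own R = (apoptotic signal − apoptotic background) / (live signal − live background). If both fall alike, real loss is supported. If 11G2 falls much further, I will favor masking.

What else could be happening? Cleavage would be suggested if 10 µM GM6001, present from 40 minutes before etoposide, preserves staining. Internalization requires imaging prelabeled ADAM10, as a direct PE conjugate does not rule it out. Repeating the CD43 blots with and without GI254023X will address activity only.

The masking explanation is unproven, and some protein may truly disappear. For now, I am changing the legend to "11G2 epitope accessibility," with abundance undetermined.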